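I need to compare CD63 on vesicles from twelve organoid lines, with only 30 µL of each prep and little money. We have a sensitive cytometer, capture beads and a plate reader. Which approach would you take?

I'd use bead capture with a cytometer readout, which needs little sample or antibody.

Incubate 5 µL of each prep, in duplicate, with about 5,000 anti-CD63 beads in 50 µL PBS with 0.1% BSA, shaking overnight at 4°C. Wash, stain with PE anti-CD63 for an hour, wash again and compare median fluorescence. Include isotype and processed medium blanks, with Matrigel if used.

First titrate a pool of 1 µL from each prep to find the linear range. Signal reflects both vesicle abundance and CD63 content, so normalise to particle count, or to cell number for secretion.

There are two good alternatives:

- Single-vesicle flow is better if you need the percentage positive, but requires dilution and detergent controls.
- A sandwich ELISA suits repeated screening, though it usually takes more sample.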